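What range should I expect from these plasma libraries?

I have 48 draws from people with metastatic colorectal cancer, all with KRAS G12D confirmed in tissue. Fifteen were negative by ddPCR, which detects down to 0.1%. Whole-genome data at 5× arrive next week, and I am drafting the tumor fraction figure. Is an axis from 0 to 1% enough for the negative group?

Leave room for tens of percent. Your detection limit applies to one KRAS position and does not cap tumor fraction. Some mutation-negative plasma carries substantial copy number signal.

Even samples with very little tumor DNA may run off that axis. In many datasets ichorCNA drops below 3% or to zero, but in others it levels off near 5%, despite 6× coverage and low-purity settings. Nobody has established why.

To learn which behavior you have, process healthy plasma that is absent from your reference panel, plus patient plasma independently known to have low burden. You need both, because donors alone can make the floor look too low. Shade their range on your figure.

Label points in that band unquantifiable, and remember that a zero can still contain tumor DNA. Points well above it are plausibly real, so compare their gains and losses with the tumor tissue and neighboring draws, and check the clinical course. Finally, calculate exp(−300 × ng assayed × expected allele fraction). If this chance of sampling no mutant molecules is tiny, scarce input does not explain the negative.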